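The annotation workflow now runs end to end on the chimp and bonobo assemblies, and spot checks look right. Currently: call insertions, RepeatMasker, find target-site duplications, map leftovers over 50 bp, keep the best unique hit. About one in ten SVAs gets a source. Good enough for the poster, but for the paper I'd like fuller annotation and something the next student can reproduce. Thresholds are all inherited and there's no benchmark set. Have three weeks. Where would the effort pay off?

Build a benchmark first, then improve source assignment. Only a minority of SVAs carry transductions, but your length and uniqueness filters probably make one in ten an undercount.

1. In week one, hand-curate 50 to 100 insertions across both species, including unassigned ones. Simulate a few hundred more with known sources, varied transduction lengths and transduction-free negatives. Hold back a third for final precision and recall.
2. In week two, replace the best unique hit rule, which discards sources whose descendants share the transduction. Keep near-equal hits, exclude as origins those with their own poly(A) tail or inside a neighbouring SVA's target-site duplications, and report ties as families. Search both ends against both assemblies, retaining hits without an adjacent SVA as possible polymorphic sources. Then drop the 50 bp floor where boundaries are clean, since 3′ transductions can be about 10 bp, often just the parent's target-site duplication. These won't map genome-wide, so match them to the sequence immediately after each candidate parent's tail. Their false-positive rate is uncertain, so set your length threshold using unrelated SVA flanks and report rates with and without them.
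3. In week three, freeze it in Snakemake or Nextflow with a container, one configuration file, recorded assembly and Dfam versions, and the benchmark as a test. Have a labmate run it from the README alone.

For fuller annotation, report subfamily, truncation, VNTR length, poly(A) tail and why each unassigned insertion failed. Merge fragmented RepeatMasker hits first, or VNTR pieces will masquerade as transductions. If time runs short, drop the threshold testing, label short segments unresolved, and leave tracing by internal variants to the next student.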